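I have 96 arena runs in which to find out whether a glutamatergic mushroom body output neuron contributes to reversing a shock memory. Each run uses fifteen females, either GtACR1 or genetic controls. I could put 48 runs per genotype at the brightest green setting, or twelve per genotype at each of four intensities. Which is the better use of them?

The first design buys precision by staking everything on one level of perturbation. That's a good bargain if I know where the response is largest. In a circuit that feeds back on itself, I can't assume it's largest where I press hardest.

Indeed, output neuron silencing can affect reversal at a low light dose yet leave no detectable trace at the top one. The evidence is sparse and the reason unsettled, but I could spend every run measuring zero beautifully and wrongly write this cell off.

I'll take the four intensities, because a null from the first design would still leave the dimmer ones to do. I'll use 1, 5, 20 and 100 percent, each with its own controls, measured irradiance and a locomotion check, lighting only the reversal phase. With twelve runs, one dose could reach significance and its neighbor miss by chance, so I'll correct the comparisons and test the genotype-by-dose interaction. My next booking goes to repeating any effective dose with fresh flies.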